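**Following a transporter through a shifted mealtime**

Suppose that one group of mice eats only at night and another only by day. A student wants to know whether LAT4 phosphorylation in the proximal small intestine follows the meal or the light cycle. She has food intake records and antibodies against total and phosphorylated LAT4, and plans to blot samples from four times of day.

Her most consequential choice is how to remove the epithelium. Scraping seems ideal for catching a transient modification, yet it can leave too little intact LAT4 to measure. The likely reason is that it crushes cells together with mucus and digestive proteases. Clean, unbroken villi take longer to obtain but retain detectable daily phosphorylation changes.

She should open and gently wipe the intestine, then shake short pieces through three changes of calcium- and magnesium-free PBS. Thirty minutes of slow rotation with 2 mM EDTA loosens the villi. Inversion in fresh PBS, first gentle and then vigorous, releases them. Everything stays at 0–4°C, with protease and phosphatase inhibitors present.

The villi are pelleted, rinsed and sonicated. A 15-minute spin at 2,000 × g removes debris, and an hour at 100,000 × g collects membranes from the supernatant. Phosphorylation is expressed as (phospho-LAT4/actin)/(total LAT4/actin).

Support for this choice is practical rather than quantitative, so she should first examine a trial blot for fragments and loss of the full-length band.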